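When concentrated plasma digests poorly at a fixed ratio of protease to protein, it is easy to blame excess protein. The culprits are actually small solutes, possibly salts, and dialysing them away removes the trend.

Faint colour in a competitive vaccine assay similarly suggests abundant antigen. Yet the preservative thimerosal also fades the signal, possibly by injuring assay proteins. Both readings attribute to the target what its companions have done.

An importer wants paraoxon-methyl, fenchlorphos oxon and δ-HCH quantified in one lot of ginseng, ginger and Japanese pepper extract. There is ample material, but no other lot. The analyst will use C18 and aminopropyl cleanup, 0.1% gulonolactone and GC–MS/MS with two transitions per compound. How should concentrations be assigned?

Again the target comes with bystanders that may lower its response. Plant compounds stand where the solutes and preservative stood, and small peaks could be credited to a clean product.

Although oxons are expected to gain signal in matrix, these two can lose about half here, relative to solvent standards containing the same gulonolactone. The protectant may contribute by interacting with matrix, while improving δ-HCH.

With no known blank lot for matched standards, use standard addition. Divide the cleaned extract, leave one portion unspiked, and add three increasing doses to others, keeping volume and protectant equal. Confirm linearity, then divide intercept by slope to obtain the concentration. Report only after an independent pre-extraction spike at the limit gives 70–120% net recovery.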